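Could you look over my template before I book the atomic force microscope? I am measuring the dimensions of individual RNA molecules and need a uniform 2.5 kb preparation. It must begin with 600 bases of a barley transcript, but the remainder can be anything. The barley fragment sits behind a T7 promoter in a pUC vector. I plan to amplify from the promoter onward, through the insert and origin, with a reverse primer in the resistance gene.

Get the extra length from added insert DNA so that the transcript ends before the origin. A pUC origin can act as an unmarked T7 terminator, even in a PCR product, and could leave roughly half your molecules short.

Clone at least 1.9 kb of origin-free DNA directly after the barley fragment. Position the reverse primer to end the template 2.5 kb from the transcription start, and confirm there is only one T7 promoter. Because the added sequence might also contain stops, check a small, DNase-treated reaction on a denaturing gel before imaging.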